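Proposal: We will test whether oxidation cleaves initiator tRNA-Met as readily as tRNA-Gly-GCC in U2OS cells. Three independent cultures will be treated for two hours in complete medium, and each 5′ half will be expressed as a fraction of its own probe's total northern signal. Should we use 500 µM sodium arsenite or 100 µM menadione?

Review: Unequal probe labelling might seem the danger, but your within-probe fractions cancel it. The weak point is letting a reagent's reputation identify the cause of its effects. A substance with many targets may produce your readout through an unintended one.

Arsenite's cleavage can persist under the antioxidant N-acetylcysteine (NAC), so your ranking might not describe oxidation at all. It would also miss oxidative inhibition of RTCB, a ligase that probably repairs nicked tRNA. Arsenite only releases RNases from their inhibitor RNH1, just as peroxide only inhibits RTCB.

Take menadione, at 100 µM for two hours, because it does both and NAC abolishes its effect. Since laboratories disagree, verify this for both tRNAs, with vehicle, 5 mM NAC, and menadione plus NAC in each replicate. NAC can also react with the drug, so attribute the cleavage to oxidation only if a non-thiol antioxidant suppresses it too.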